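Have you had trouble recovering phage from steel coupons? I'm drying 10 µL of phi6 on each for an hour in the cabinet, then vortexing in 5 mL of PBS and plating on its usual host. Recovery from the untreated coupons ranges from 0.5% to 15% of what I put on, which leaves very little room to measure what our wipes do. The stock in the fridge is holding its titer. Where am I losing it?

Most likely you're losing it during drying. Phi6 is enveloped, and its survival depends strongly on humidity and what it dries in. I'd check these in order:

1. Drying may be inactivating it, especially if you dilute in plain PBS. Use tryptic soy broth or add a defined soil such as 0.3% BSA, and start as soon as the spot looks dry. Record humidity and keep cabinet position consistent. Soil also makes disinfection harder, so hold it constant.
2. Phage may be staying on the steel. Soak for five minutes in broth or 3% beef extract at neutral pH, scrape the spot with a pipette tip, then vortex for 30 to 60 seconds.
3. Detergent residue may be damaging the envelope. Rinse coupons thoroughly in deionized water before autoclaving, and discard corroded ones.

To separate these, compare 10 µL added directly to eluent with triplicate coupons eluted immediately, when just dry, and at one hour. Poor wet recovery suggests residue. Elute dried sets in both PBS and broth: improvement with broth points to elution, while a decline in both suggests inactivation.

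If recovery stays low but steady, use a stronger inoculum. With 10⁷ PFU applied, 5% recovery and 1 mL plated, you can still measure about five logs. Compare wipes against controls dried alongside them, using a validated neutralizer in the eluent.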